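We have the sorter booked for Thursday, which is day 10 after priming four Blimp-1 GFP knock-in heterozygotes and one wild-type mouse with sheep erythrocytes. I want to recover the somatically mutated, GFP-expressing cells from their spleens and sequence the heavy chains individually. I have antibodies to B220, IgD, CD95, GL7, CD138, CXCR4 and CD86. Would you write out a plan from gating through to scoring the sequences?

Your GFP-positive cells probably arise by two routes. Mutated germinal center cells turn up Blimp-1 and apparently lose GL7 along the way, while extrafollicular cells express Blimp-1 with few mutations. A strict GL7 gate therefore misses the later mutated cells, and omitting GL7 admits germline ones. Read GL7 and GFP together.

1. Gate B220-positive, IgD-low, CD95-positive cells at every GL7 level, then plot GL7 against GFP.
2. Set the GFP threshold on wild-type germinal center cells. Divide the positive range, about 1.5 to 2 logs, into dim and bright. CD138 appears mainly on bright cells and helps locate the split.
3. Collect GL7-positive dim, GL7-positive bright, and GL7-low or negative bright cells. The last is the fraction usually missed, and all three should be about as mutated as ordinary germinal center cells.
4. Discard GL7-negative dim cells and conventional B220-intermediate, CD138-positive plasma cells. Both are mostly unmutated at day 10.
5. Do not exclude on CD138 alone, because late germinal center cells express it. Skip CXCR4 and CD86 zone gates, since dim cells occupy both zones and bright cells can fall outside either.
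6. Index-sort directly for PCR, as bright cells clone poorly on feeders. Use the recorded B220, CD95 and CD138 to refine the border with plasma cells.
7. Sequence a few cells from every fraction, including rejected ones, since retained cells cannot reveal what you missed. Add follicular B cells for background error and GFP-negative germinal center cells as the mutated reference.
8. Keep in-frame sequences without premature stops, and assess only bases with quality scores of at least 30. Mutation load is 100 × germline mismatches ÷ bases assessed. Keep fractions in which most cells exceed background.

Do not skip the check, because the evidence is thin, particularly for the GL7-negative dim fraction. Germinal center origin remains an inference, and mutations do not establish antigen specificity. Revalidate for later or recall responses, when conventional plasma cells may be well mutated.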